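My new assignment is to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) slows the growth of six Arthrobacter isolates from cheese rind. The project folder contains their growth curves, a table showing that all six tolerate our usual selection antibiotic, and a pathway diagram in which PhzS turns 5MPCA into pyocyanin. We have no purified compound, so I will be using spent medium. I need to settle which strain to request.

The natural choice is a Pseudomonas aeruginosa phzS mutant, but its overnight medium can be nearly devoid of 5MPCA, making my isolates look falsely resistant. Other groups' experience is uneven, so I will verify any source by LC-MS.

I want E. coli K-12 expressing phzA-G, phzM and the phzS allele frameshifted at nucleotide 998. A complete deletion is untested. I will grow it overnight at 30 °C with antibiotic, because yield drops without selection. Reduction improves activity, so the filtrate and all controls get 5 mM dithiothreitol just before the assay.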